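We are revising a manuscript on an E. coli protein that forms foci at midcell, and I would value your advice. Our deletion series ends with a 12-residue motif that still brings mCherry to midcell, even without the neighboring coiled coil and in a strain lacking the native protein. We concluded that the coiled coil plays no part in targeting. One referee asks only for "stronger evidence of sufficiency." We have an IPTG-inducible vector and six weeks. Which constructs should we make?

The customary response is to add a tag-only control, a glycine replacement and an inactivating point mutant, but these test whether the motif is necessary. All three could be diffuse while your conclusion is wrong. Nominally monomeric mCherry seems to associate weakly in bacteria, so it may hold two motifs together as the coiled coil once did. Your present data leave the need for dimerization unresolved.

Spend the first weeks on the comparison that matters most. Clone the motif onto superfolder GFP made strictly monomeric by lysine at position 206, checking that the original valine is really gone. Make two dimerizing partners for it, one carrying alanine 206 and the other N149Y. Use one linker and one orientation throughout. Having two different substitutions guards against an effect specific to either.

In the same round, clone each GFP by itself, the full-length protein with monomeric GFP, and the monomeric motif fusion with an added leucine zipper. The full-length construct should localize unaided.

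Then titrate IPTG until blots show intact fusions in similar amounts, because excess protein encourages weak association. Grow three cultures per strain, score about 100 cells in each, and report cells with foci as a share of all fluorescent cells.

Should the monomeric motif localize, tell the referee that it requires no added dimerizer, while allowing that it may self-associate. Should it fail while both dimerizing fusions succeed and the free tags stay diffuse, revise the claim to sufficiency when dimerized. Zipper rescue would strengthen that reading without establishing the native oligomeric state. Should only mCherry give foci, say that localization depends on the tag for unknown reasons.

Little direct evidence exists on this artifact, and nobody knows how common it is, so your claim may well survive. Keep any statement about function tied to a separate assay.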